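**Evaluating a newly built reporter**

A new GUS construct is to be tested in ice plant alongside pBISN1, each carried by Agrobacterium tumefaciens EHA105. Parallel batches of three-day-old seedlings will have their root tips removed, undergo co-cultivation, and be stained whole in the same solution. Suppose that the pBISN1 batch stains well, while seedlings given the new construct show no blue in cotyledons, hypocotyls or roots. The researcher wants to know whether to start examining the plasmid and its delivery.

Troubleshooting the construct or its delivery is the right response. A negative result can mislead when only roots are sampled. In three- to five-day-old ice plant infected with EHA105 carrying pBISN1, removing the root tip raises the share of seedlings that stain, but the color lies mainly in cotyledons and is absent from roots. Someone who collects only the wounded organ can therefore overlook a successful transformation.

Here the seedlings are stained whole. Every organ has had its chance to show a signal, so the choice of tissue cannot explain the blank. The good pBISN1 staining also shows that these seedlings can be transformed and that the staining solution works. Attention belongs on what differs between the two batches.

1. **Check the plasmid against its design.** Confirm the promoter, the GUS reading frame and the T-DNA borders by sequencing, since the reporter must be both transferable and intact.
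2. **Check the bacterial culture.** Verify that the EHA105 clone used for infection carries the intended plasmid. The control is a separate culture and cannot vouch for this one.
3. **Correct any fault found.** Repair the construct or prepare a verified clone before spending more seedlings on it.
4. **Prepare both inocula alike.** Induce each in acidic AB-MES medium containing 200 µM acetosyringone, then bring each to 2.5 × 10⁹ cfu/mL in Murashige and Skoog medium.
5. **Repeat the infection in parallel.** Use three-day-old seedlings with their tips removed, co-cultivate for two days, wash, and allow one day of recovery with timentin.
6. **Stain whole seedlings again.** Count those with visible blue tissue in each batch, and note where it appears.

Dissecting the negative seedlings and staining their parts separately would only revisit tissue already examined. Begin with the plasmid and the clone that carries it, and keep pBISN1 as the positive control for the repeat.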